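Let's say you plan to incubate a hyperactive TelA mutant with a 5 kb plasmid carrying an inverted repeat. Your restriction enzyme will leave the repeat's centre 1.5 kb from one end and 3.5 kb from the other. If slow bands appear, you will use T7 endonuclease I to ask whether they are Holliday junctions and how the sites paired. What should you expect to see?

Write down two sets of sizes before you touch a pipette. The textbook gives you arms in pairs, a + b, 2a and 2b, which here means 5, 3 and 7 kb. But these junctions can be cut mainly into single arms, at 1.5 and 3.5 kb. Leave those out and you may throw away a real junction.

Why single arms? Probably all four strands get cut. Symmetry might encourage that, or the enzyme might keep digesting after normal resolution. And you can't count on designing the problem away. One asymmetric position in the centre changes essentially nothing. With three, the same site can go either way, and we don't know why. Before trusting such a site, compare it with the symmetric one, using your mutant and identical digests.

Now to the bench. After restriction digestion, gel-purify each slow band, or leftover substrate will hide your 5 kb product. Digest each separately with 3 units at 30 °C for 2 to 10 minutes, and run native agarose. Load junction without nuclease, and unreacted linear substrate with nuclease. Confirm, too, that your mutant doesn't do ordinary telomere resolution, which also gives 1.5 and 3.5 kb. If a control shows arms, stop and find out why.

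When the nuclease removes the slow band and spares linear DNA, you have evidence of branching, whichever products appear. Orientation is harder, because single arms say nothing about it. So begin with 3, 0.3 and 0.03 units, sampling at about half a minute, two minutes and ten. If pairs come before singles, a gentler digest is the first thing to try.

If pairs dominate, read them as usual. Clear 3 and 7 kb bands with clean controls mean that like arms were joined. If controls are clean and singles dominate even while some junction remains, accept them as junction products and get orientation another way.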